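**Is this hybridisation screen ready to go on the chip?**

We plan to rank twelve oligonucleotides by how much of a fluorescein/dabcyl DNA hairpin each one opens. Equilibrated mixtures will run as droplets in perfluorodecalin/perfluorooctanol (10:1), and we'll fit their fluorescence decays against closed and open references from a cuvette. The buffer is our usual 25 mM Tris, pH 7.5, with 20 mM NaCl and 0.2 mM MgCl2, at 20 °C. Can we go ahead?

**Best answer**

Not quite. Your references come from bulk solution, while your samples will be tiny volumes wrapped in another liquid. Conditions that suit a molecule in bulk haven't been tested against that boundary, which can probably alter what the molecule reports.

Your fit would interpret any such alteration as a change in the fraction opened. I can't tell you in which direction, but close competitors could swap ranks.

In this oil, low salt distorts a labelled hairpin's decay even when salt makes no difference in a cuvette, and raising the salt removes the distortion. Replace the 20 mM NaCl with 150 mM in every aqueous inlet, keeping the other components, and start with 1 µM hairpin. Record new cuvette references in that buffer, then run the closed hairpin and the annealed product as droplets and compare lifetimes and amplitudes. If they disagree, increase the salt in both formats until they converge, and run the twelve candidates at that concentration.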